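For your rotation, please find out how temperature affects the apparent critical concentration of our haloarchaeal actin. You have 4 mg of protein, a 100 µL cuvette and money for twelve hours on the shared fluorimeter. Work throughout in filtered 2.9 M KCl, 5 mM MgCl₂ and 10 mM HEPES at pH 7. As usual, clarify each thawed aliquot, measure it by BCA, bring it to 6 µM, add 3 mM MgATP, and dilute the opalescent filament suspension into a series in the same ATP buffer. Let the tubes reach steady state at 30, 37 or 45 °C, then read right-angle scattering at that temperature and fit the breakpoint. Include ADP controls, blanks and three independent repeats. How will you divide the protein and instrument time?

Assuming a subunit near 40 kDa, my 6 µM stock is about 0.24 mg/mL. Eight 120 µL samples averaging 2.5 µM use roughly 0.1 mg, so three temperatures, two nucleotides and three repeats need about 1.8 mg. Time is tighter, since 144 readings at three minutes each take just over seven hours, even with all incubation done elsewhere.

The salt is reasonable for a haloarchaeal protein, and filtering and blanks should deal with dust and buffer scattering. Clarifying before BCA also keeps thaw aggregates out of my concentration estimate. But why is the suspension opalescent? At a quarter of a milligram per millilitre, I would expect separate thin filaments to look almost clear. Visible haze suggests bundles or aggregates forming after the spin.

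Bundles could still give a useful apparent critical concentration if they exchange subunits freely. However, every tube starts from that same assembled stock, so I am relying on disassembly. If it is slow, I risk merely diluting persistent particles, and a steady signal could pass for steady state. The temperature trend might then reflect how quickly they dissolve. I am not sure this happens, but ADP controls cannot reveal it, whereas approaching the same concentration from below can.

I will first spend 0.5 mg and two hours comparing the usual series with one diluted before adding ATP, at 30 and 45 °C. If the breakpoints agree, I will keep the usual method. If they differ, I will extend incubation until they converge, or report them as bounds if they never do. The main experiment gets 1.8 mg and eight and a half hours, including blanks and temperature changes, split into three sessions with a separate aliquot for each. That leaves 1.7 mg and ninety minutes for clarification losses, BCA and rereads.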